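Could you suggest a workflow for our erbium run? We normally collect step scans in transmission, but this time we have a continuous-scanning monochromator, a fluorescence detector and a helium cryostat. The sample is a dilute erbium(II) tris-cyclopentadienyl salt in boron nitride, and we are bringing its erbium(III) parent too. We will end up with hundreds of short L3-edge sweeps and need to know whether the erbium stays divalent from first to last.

Trivalent tris-cyclopentadienyl complexes carry a faint shoulder on the L3 rising edge, and it disappears when they are reduced to 4fⁿ5d¹ ions such as your Er(II). This belongs to the absorption spectrum, so it applies in fluorescence too. It tells you more than the white-line position, which a diffuse 5d electron lowers by only 0.2–1 eV.

1. Mount the salt, the parent and a 1:1 blend, all dilute enough to avoid self-absorption. Use identical sweep settings and record a calibration foil simultaneously.
2. Keep the beam unfocused and the samples under vacuum at 100 K or colder. Fast sweeps are no substitute, since a focused beam at room temperature can cause oxidation in seconds.
3. Align the sweeps on the foil, average them in consecutive blocks and normalize. One grand average would conceal changes over time.
4. Calculate d²μ/dE² for each block on a common grid. Find the least smoothing that makes the parent's shoulder repeat between blocks, and use it everywhere.
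5. In the parent's curve, mark the extra minimum about 2–3 eV below the white-line maximum. Keep it distinct from the deep minimum of the white line itself.
6. Confirm that the blend shows a weaker minimum there. If noise hides it, enlarge the blocks, because absence in your salt would otherwise mean nothing.
7. Inspect the salt at comparable noise. Blocks without the minimum are predominantly divalent. A weak minimum from the outset indicates Er(III) contamination, while one that grows indicates oxidation during the run.
8. Verify that the salt's peak, where dμ/dE = 0, is slightly below the parent's. Then expose it to air and rescan. The peak should reach the trivalent position, although the decomposition products may not show the shoulder.

Treat the outcome as qualitative. The detection limit is not established, so any purity figure needs a mixture series measured on this instrument.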